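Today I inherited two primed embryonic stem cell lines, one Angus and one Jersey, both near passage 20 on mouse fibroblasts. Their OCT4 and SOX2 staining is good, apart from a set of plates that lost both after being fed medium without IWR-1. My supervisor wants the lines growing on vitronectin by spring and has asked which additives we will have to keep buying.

Those failed plates make IWR-1 look indispensable, but they contained fibroblasts, the likely source of the WNT it counters. Without feeders, the markers may hold for four passages or more. Other groups get mixed outcomes, so I will test both lines.

I will adapt them to vitronectin in N2B27 with 1% low-fatty-acid BSA, 20 ng/mL each of FGF2 and Activin A, and 2.5 µM IWR-1. Splits will be 1:5 to 1:10 every three to four days, with 10 µM Y-27632 at seeding.

The deciding experiment is IWR-1 present or absent, crossed with 3 µM CHIR99021 present or absent. I will count cells and stain after five passages, with withdrawal on fibroblasts as my positive control. On vitronectin, only CHIR99021 alone should erase the markers, indicating responsive cells with little background WNT. If plain withdrawal does too, IWR-1 stays while I investigate feeder carryover and the cells' own WNT.

We will still buy both growth factors, plus IWR-1 for feeder work. Before dropping it elsewhere for good, I want stability beyond 30 passages, normal karyotypes and demonstrated differentiation capacity.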